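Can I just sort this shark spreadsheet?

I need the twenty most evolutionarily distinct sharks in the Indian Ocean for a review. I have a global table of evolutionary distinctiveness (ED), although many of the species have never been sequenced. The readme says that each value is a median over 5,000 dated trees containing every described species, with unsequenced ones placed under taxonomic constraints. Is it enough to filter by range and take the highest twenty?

Best answer: Yes, that will do it, and your readme tells you why.

Unsequenced species cause trouble when they are left off the tree and given a number afterwards, such as their family's mean or a portion of their relatives' ED. Those numbers can sit systematically above or below what a tree would give, which makes a pooled ranking unfair. Reports vary on how badly, so anyone with that sort of table should test it by recalculating for their own clade.

Your authors estimated where the unsequenced sharks belong, then calculated everybody's ED from branch lengths across many complete trees. That is already the treatment I would recommend for missing species, and you gain nothing by repeating it.

Keep the global values, select the Indian Ocean species, and sort by median. Don't prune the trees to your region and rescore, because a shark with close Atlantic cousins would then look more isolated than it is. Cite the taxonomy used, and include the published intervals if there are any.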